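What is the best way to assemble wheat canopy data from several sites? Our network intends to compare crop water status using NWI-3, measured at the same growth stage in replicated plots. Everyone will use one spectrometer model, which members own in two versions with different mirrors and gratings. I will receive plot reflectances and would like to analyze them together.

Most people would white-reference and merge, but don't count on that aligning the versions. A passing report on one model shows that wheat NWI-3 is offset when both components differ, which can mimic a site effect.

Have the instruments measure shared wet and dry plots simultaneously, using their normal procedures. Weigh the plotwise differences against your effect of interest, and merge if they're negligible. For systematic differences, try a mean shift, or a line if they vary with NWI-3, then validate on separate plots. Where overlap is missing or disagreement is large and erratic, keep comparisons within each setup.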